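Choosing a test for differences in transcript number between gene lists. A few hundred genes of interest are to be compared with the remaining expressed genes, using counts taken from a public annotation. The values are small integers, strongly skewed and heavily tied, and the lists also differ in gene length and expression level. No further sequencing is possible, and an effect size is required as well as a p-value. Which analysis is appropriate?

Use proportional odds ordinal regression, which extends the Wilcoxon test to allow covariates and handles skew and ties well. With the R package rms, fit orm(n_tx ~ in_list + rcs(log_length, 4) + rcs(log_expr, 4), data = d). Report the exponentiated list coefficient with its 95% confidence interval and a likelihood ratio p-value. This is the odds ratio for having more transcripts at comparable length and expression.

Restrict both lists to the same biotype and check that their covariate ranges overlap. To check proportional odds, fit logistic models at a few cutoffs, such as more than one, three and five transcripts. If the odds ratios differ substantially, report them separately.

Tabulate counts across the unfiltered annotation too. An abrupt stop at a low or round number may be a pipeline cap, which usually shrinks differences. If you see one, report each list's fraction at that ceiling, fit with those genes as a "that many or more" category and again without them, and say whether the conclusions differ.

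If a fold difference would suit your readers better, use zero-truncated negative binomial regression and report the ratio of adjusted predicted means, but stay with the ordinal model if counts look capped. If overlap is poor, match each gene to about five controls with MatchIt, using a caliper, and permute labels within matched sets. A plain Wilcoxon test with Cliff's delta serves only as an unadjusted summary.

Describe the outcome as annotated transcripts, because well-studied genes accumulate more models, and genes of interest tend to be well studied. As a sensitivity analysis, add log(1 + publication count) from NCBI's gene2pubmed, or repeat with a second annotation. An effect that disappears may reflect annotation effort.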